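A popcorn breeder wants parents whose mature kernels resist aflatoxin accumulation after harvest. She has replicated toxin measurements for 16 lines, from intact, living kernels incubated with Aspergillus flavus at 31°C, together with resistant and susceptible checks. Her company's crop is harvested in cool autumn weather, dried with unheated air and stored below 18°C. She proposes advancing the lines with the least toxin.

**How do these measurements arise?** The fungus colonises living kernels, so each toxin value reflects both fungal activity and the kernel's resistance at the incubation temperature.

**When would she need another temperature?** She would need one if her grain faced hot harvests or storage. Resistance seen at 31°C can vanish around 35°C while toxin production continues.

**What should she do here?** Her grain stays cool from harvest onward, so she can proceed as proposed. She should confirm that the checks separate, compare mean log toxin values, and advance the lowest lines.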